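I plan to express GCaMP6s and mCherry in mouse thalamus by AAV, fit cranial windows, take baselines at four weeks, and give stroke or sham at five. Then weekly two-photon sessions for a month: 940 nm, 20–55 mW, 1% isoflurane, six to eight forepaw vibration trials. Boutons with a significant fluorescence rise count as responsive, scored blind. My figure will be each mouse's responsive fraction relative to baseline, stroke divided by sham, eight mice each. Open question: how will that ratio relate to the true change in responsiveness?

The ratio should roughly track the true relative change in the responsive share of surviving boutons, as measured under light isoflurane. Each mouse's baseline absorbs differences in labelling and window quality, while dividing by sham largely removes shared drift from rising GCaMP expression, repeated anaesthesia and imaging. Sham would not cancel haze specific to the stroke, which could push weak responses below significance and exaggerate the deficit. However, oedema should be subsiding by the first weekly session, and 20–55 mW spans roughly sevenfold in two-photon signal, enough to match mCherry brightness across sessions. mCherry also keeps silent boutons countable. A ratio of 0.6 would mean roughly 40% fewer responders per bouton imaged.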